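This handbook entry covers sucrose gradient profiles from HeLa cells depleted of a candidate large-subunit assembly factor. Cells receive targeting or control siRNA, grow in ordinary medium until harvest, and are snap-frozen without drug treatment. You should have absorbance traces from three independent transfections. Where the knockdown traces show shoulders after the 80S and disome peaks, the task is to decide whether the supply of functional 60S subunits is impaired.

1. Check for a stalling drug. Anisomycin produces halfmers even without ZNF598, so assays of ZNF598 activity instead score the shift from polysomes into 60S and 80S. These cells received none, so read halfmers normally.
2. Divide shoulder area by total ribosomal absorbance to correct for loading, and compare with control siRNA. An increase indicates 40S subunits waiting for a partner.
3. Compare the free 60S-to-40S ratios. A fall supports a 60S shortage, whereas a preserved ratio suggests defective joining.
4. Report variation between transfections, since these are your biological replicates.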